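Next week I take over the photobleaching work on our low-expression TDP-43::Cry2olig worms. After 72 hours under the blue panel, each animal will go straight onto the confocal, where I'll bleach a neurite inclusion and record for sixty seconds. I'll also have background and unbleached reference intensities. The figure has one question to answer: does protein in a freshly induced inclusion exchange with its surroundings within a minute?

I would need more than these traces if we were relying on the inclusions being there the next day. In worm neurites they can show no recovery through six hours of darkness and nevertheless be gone at around twelve. Not every lab gets the same result, so before any delayed assay I'd count them over time in our own line.

Here the animals go directly from the panel to the microscope, and the question covers the same minute that I record. Nothing depends on how long an inclusion survives afterward. The ordinary short measurement is enough, and a series of dark cohorts would add nothing to this figure.

I'll collect a few frames before bleaching, subtract background, use the reference region to correct for fading during acquisition, and normalize to the prebleach intensity. A rising curve will indicate exchange, while a flat one will mean that none was detectable within sixty seconds. I'll run the standard protocol and word the legend in those terms.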